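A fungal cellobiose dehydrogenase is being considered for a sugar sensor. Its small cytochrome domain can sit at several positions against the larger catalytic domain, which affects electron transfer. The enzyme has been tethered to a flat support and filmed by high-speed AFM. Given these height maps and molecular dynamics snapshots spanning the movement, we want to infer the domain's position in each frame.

The natural first attempt minimizes Σ(I − H(s,q))² over pixels, where I is the frame and H renders state s at pose q.

However, lines are recorded successively while the enzyme moves, so line j really follows

Iⱼ = Hⱼ(s, q + δⱼ) + noise.

For small displacements δⱼ, even the correct template leaves a residual of approximately (∂Hⱼ/∂q)·δⱼ. This is largest at steep edges and can outweigh the small domain, letting a wrong state win. Neither knowing the tip nor restricting tilt eliminates it.

The same equation supplies the remedy. Render many snapshots line by line with independent, capped Gaussian δⱼ, generously spanning the observed raggedness while varying pose and tip. Every simulated frame has a known state and clean image, so we can train a classifier and denoiser on min–max-scaled pairs with

L = 100 × MSE(denoised, clean) − ln p(true state).

Classification then fixes s, leaving only q to fit, using that state's central structure and the denoised frame.

This assumes one conformation per frame. Support is mainly simulated, so check held-out trajectories and independently measured populations.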